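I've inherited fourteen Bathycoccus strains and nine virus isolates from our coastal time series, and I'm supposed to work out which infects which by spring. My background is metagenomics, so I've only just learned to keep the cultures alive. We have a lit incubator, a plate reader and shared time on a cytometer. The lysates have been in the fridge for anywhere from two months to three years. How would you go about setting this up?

I'd revive the viruses first, then screen all 126 pairs in 96-well plates. Add each lysate at 5 to 10% to its growing isolation host, keeping some original back. Give slow ones two blind passages. Filter fresh lysates at 0.45 µm, titre by endpoint dilution and refrigerate in the dark.

Use 180 µl of exponential culture plus 20 µl of virus, aiming for one infectious unit per cell, in triplicate. Give each virus its own plate, including its isolation host and uninfected wells of every strain. Keep your usual growth conditions, fill edge wells with water, and read chlorophyll (excitation 440 nm, emission 680 nm) daily for about fifteen days.

Repeat independently, saving the cytometer for confirming virus production in positive and doubtful pairs. Pilot uninfected plates now, and use tubes for strains that struggle.

Liquid alone can miss lysis in the related Ostreococcus, so if your strains form lawns in 0.15% agarose, also spot 3 µl of each virus and read after a week. Otherwise, vary the liquid dose. Report results by format.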